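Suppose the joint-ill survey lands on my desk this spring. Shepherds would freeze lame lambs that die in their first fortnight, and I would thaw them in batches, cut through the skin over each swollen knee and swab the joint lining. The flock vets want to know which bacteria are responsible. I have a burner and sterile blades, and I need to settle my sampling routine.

My burner probably won't be enough. In thawed suckling piglets, flaming alone leaves about two thirds of joint swabs mixed, while using alcohol first roughly halves that, leaving nearly a third. The gain in lambs is unproven, so I'll start there and count my mixed plates. I'll judge each isolate by its purity, its amount and the lesions, since growth alone doesn't establish arthritis. At every knee I'll part the wool, apply 70% alcohol, flame for 2–4 seconds, cut with a sterile blade and swab the synovial membrane.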